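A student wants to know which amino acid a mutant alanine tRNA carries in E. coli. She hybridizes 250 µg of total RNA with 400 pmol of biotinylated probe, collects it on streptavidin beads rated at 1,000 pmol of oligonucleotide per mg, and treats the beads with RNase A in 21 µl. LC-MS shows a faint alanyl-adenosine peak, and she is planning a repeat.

Match the bead mass to the probe before changing anything else.

**1. What mass does she need?**
She should start at 1.25 × probe ÷ capacity, which is 1.25 × 400 ÷ 1,000 = 0.5 mg.

**2. Would twice that be safer?**
No. The probe is already covered, and extra beads in such a small digest can cost over half the signal, possibly by hindering digestion. Evidence is limited, so she should compare 0.25, 0.5 and 1 mg on one RNA preparation.

**3. What if the peak stays faint?**
She should add more RNA, leaving the bead mass unchanged.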